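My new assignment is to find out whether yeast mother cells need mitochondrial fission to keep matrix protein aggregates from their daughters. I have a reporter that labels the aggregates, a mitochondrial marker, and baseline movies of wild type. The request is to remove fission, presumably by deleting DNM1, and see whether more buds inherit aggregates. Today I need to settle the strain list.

What else changes when I delete DNM1? Fusion keeps running, so I get nets, and nets collect aggregates. That could cancel the defect I am looking for, or even make fission look harmful. I need cells that lack fission yet remain tubular, so I will delete DNM1, then FZO1, and compare their clustering and inheritance with wild type. Some clustering may persist through the matrix, which I will probe with dnm1Δ mgm1Δ, thought to lack matrix continuity. The single deletion becomes my shape control, and my conclusion must cover fission and fusion together.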